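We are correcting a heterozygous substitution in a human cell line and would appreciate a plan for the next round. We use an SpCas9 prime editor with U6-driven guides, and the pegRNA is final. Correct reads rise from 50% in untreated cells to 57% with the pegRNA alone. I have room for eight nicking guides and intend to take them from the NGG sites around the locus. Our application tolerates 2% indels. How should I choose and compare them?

The usual NGG-only search tends to leave you with guides that also nick unedited DNA. Both strands can then be nicked at once, producing indels. Edit-specific (PE3b) guides mostly act after correction, but must overlap the edit, where NGG sites are often missing. Including NAG, which SpCas9 recognizes weakly, roughly doubles your candidates and is the most important change to your plan.

1. Assemble the mutant and corrected sequences. On the corrected version, list every 20-base protospacer followed by NGG or NAG on the strand opposite the pegRNA protospacer.

2. Mark a guide as PE3b if correction alters its protospacer or creates its PAM. Do not reject it for nicking close to the pegRNA. An NAG that becomes NGG offers only partial selectivity.

3. Order PE3b guides from both PAM classes first. Rank new PAMs and edits within about ten bases of the PAM highest, preferring NGG at comparable selectivity.

4. Complete your eight with NGG guides nicking about 40–100 bases away on either side.

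5. Where a spacer lacks an initial G but has one second, consider trimming it to 19 bases for U6 instead of adding a G. This practice is extrapolated from pegRNAs.

6. Sequence replicates with untreated and pegRNA-only controls. From fractions of correct, indel-free reads, calculate correction as (treated − baseline)/(1 − baseline). Your pegRNA alone gives (0.57 − 0.50)/(1 − 0.50), or 14%.

7. Discard guides that exceed 2% indels or fail to beat the concurrent pegRNA-only control, because a dead guide looks clean too. Pick the best remaining correction-to-indel ratio. If none remains, go without the nick.

8. If editing is clean but low, try non-nicking guides with 14–15-base spacers, about 30–60 bases from the pegRNA on either strand, and measure indels again.

The case for NAG nicking rests on little evidence. Some guides may be inactive, and a single-base edit may give incomplete selectivity, so let your controls decide.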